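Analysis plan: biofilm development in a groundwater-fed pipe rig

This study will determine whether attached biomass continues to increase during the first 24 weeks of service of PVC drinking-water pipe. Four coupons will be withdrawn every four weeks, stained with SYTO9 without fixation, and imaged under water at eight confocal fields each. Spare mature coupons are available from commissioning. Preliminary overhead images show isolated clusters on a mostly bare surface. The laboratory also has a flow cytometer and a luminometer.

No biovolume trend will be interpreted without cross-sections and independent measurements from the same coupons. Clusters in sparse, thin biofilms can appear as stained shells, so fluorescent volume may remain steady through a severalfold increase in cells. Replication does not remove this bias, and coverage can also mislead at high biomass.

1. We will establish staining on the mature spares, increasing concentration or incubation until cluster interiors gain no more brightness. Sterile coupons will show the background.
2. Every sampled coupon will be divided into an imaging piece and an extraction piece of measured area.
3. The extraction piece will be sonicated for about three minutes in filtered, dechlorinated water, then scraped and rinsed. All liquids will be pooled and their volume recorded.
4. Total cells will be counted by flow cytometry with SYBR Green I, and intact cells with SYBR Green I plus propidium iodide. Intracellular ATP will equal total ATP minus ATP in a 0.1 µm filtrate. Each result will be expressed as concentration × pooled volume ÷ sampled area.
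5. At every withdrawal, the largest clusters will be examined in XZ and YZ, because overhead projections can mask dark cores.
6. Biovolume per area will equal foreground voxels × voxel volume ÷ imaged area. Where clusters are hollow, we will label it a lower bound and also report the value after filling outlines slice by slice.

If biovolume is flat, clusters are hollow, and counts and ATP rise, our conclusion will rest on counts and ATP, with images describing structure. If clusters stain throughout, biovolume will be retained as a biomass measure. A flat series lacking these checks will be reported as inconclusive.

Dark cores may reflect attenuation or real voids as well as poor penetration, so stronger staining and filling will be validated against our counts. The counts may themselves be affected by incomplete dispersal, sonication damage, or extracellular DNA. We will derive no correction factor, since cells and matrix can vary separately.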